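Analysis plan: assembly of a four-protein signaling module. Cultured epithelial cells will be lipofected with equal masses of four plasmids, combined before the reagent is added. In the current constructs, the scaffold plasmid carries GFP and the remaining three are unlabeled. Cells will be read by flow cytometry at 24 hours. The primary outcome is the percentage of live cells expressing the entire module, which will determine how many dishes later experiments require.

One reporter is standing in for four separate plasmids. Although premixed lipofection delivers thousands of copies per cell, as few as a third of expressing cells may show all four products, so GFP would overstate the outcome.

We will therefore rebuild the constructs with four distinguishable reporters and count a cell as complete only if it exceeds all four thresholds. Single-plasmid transfections will provide the unmixing references. Each threshold will come from a transfection omitting only that plasmid. Among live singlets, we will report any-positive and all-positive percentages separately.

A pilot will compare fixed total DNA with a full dose of each plasmid for all-positive yield, geometric mean intensity and toxicity. We do not expect extra DNA to restore co-expression. Dish numbers will equal the complete cells required divided by the all-positive yield per dish.

We will not substitute whole-cell plasmid qPCR, which detects uptake, or multiply individual efficiencies, which underestimates co-expression. The one-third expectation is thinly supported and may be low for efficient transfections, so our measured fraction will replace it.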